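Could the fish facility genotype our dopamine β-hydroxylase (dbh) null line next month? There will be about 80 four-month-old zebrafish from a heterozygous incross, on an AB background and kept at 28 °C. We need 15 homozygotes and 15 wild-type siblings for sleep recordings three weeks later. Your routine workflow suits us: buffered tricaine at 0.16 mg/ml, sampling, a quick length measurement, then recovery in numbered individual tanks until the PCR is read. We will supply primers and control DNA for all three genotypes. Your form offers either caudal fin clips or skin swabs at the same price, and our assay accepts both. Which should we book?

An incross of 80 fish should yield about 20 homozygotes, give or take four, and fewer if nulls survive poorly to adulthood. With 15 needed, losing even a handful during genotyping could sink the recordings.

Each fish is netted, sits in tricaine until it stops responding, is lifted out for sampling, lies on a ruler, and then enters a tank alone. Ventilation slows in the bath and gas exchange largely stops in air. A normal fish meets this hypoxia with a catecholamine surge that supports circulation and oxygen uptake, and noradrenergic arousal helps it wake. A dbh null cannot make noradrenaline or adrenaline. It may therefore go under more deeply and recover slowly, or fail to recover, while the operator has moved on to the next fish. This is a risk rather than a certainty, but a dose that is routine for AB fish does not establish safety for nulls, and nobody will know which fish are vulnerable until the PCR is read.

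The other concerns are smaller. Buffering removes the danger of an acidic bath. A clipped fin largely regrows within three weeks at 28 °C, and brief isolation should also have worn off before the recordings. Swabs yield less DNA, but the assay accepts them and has controls for all three genotypes.

Choosing swabs on the form would not by itself remove the main risk, because the routine workflow anesthetizes the fish whichever sample is taken. Their real advantage is that an adult can be swabbed awake, held in a wet net on a moist sponge for a few seconds. Restraint is still a stress, but the fish returns to water ventilating and swimming. The length measurement would prolong that handling and contributes nothing to the genotype.

Book skin swabs, with an explicit instruction to omit tricaine, and drop the length measurement so that each fish goes straight into its numbered tank.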